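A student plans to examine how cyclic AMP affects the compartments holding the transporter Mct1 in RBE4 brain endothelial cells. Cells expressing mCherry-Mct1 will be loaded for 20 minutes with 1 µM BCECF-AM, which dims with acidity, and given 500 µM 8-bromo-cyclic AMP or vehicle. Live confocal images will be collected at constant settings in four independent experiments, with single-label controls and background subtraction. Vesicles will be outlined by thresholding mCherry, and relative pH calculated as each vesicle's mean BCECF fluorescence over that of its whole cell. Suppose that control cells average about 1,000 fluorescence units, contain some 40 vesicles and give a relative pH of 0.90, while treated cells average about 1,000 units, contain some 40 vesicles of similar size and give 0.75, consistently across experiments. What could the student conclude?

Because the readout is a ratio, I would first check whether its denominator moved. If cyclic AMP made the cytoplasm more alkaline or improved dye retention, the whole cell would brighten and unchanged vesicles would score lower. Going from 0.90 to 0.75 that way requires a 20% rise, to about 1,200 units. Both groups average about 1,000 at constant settings, so that explanation fails. The vesicle signal itself has fallen from roughly 900 to 750 units.

Next, each outline includes light from the surrounding cytoplasm, and that contribution cancels only if the objects are comparable. Larger vesicles would admit proportionally less cytoplasmic light and could look dimmer at the same pH. Here their size and number are similar, and they are selected using mCherry, which is fairly insensitive to pH, so a sampling change large enough to explain the result is unlikely. The blur more probably understates the change within them.

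Finally, BCECF intensity reports dye amount as well as pH. The vesicle regions would need about 17% less dye while the cell overall lost none. Identical loading and unchanged overall brightness argue against a general loading or leakage difference. Selective loss, or movement into thinner parts of the cell, isn't strictly excluded, but nothing described points to it, and a modest acidification of a few tenths of a unit could readily produce this dimming.

The student can reasonably conclude that 8-bromo-cyclic AMP lowers the relative BCECF signal of Mct1-containing vesicles by about 17%, most likely because those compartments are more acidic relative to the cell. The values 0.90 and 0.75 are an index, and converting them to pH would need calibrated excitation-ratio imaging. The result also leaves open whether existing vesicles acidify or Mct1 moves into more acidic ones.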